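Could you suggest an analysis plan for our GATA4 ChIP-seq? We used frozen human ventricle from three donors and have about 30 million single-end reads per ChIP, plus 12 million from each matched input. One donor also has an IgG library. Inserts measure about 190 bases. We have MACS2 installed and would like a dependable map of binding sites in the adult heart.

Start by finding out what your controls do to the calls. MACS2 takes its local background from the control, so a thin one can set the bar too low and add many weak peaks.

Run each ChIP with input, with IgG where available, and without `-c`. Use `--nomodel --extsize 190 -q 0.05 -g 2.7e9` throughout, and remove blacklisted regions. Be suspicious if a control raises the count severalfold. Large swings at `-q 0.01` or `-g 2.45e9` also point to borderline calls.

The deciding step is to examine each run's unique peaks apart from the shared ones, whose strength can conceal noise. Compare summits with flanking ChIP coverage, and GATA motif frequency with matched random regions. Keep a control that mostly removes artifacts or adds convincing sites. If it mostly adds flat, motif-poor ones, take the no-control list and discard sites with obvious control pileups.

Treat all donors alike, confirm that established cardiac targets remain, and report every count. The evidence behind this precaution is narrow, so your inputs may well pass.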